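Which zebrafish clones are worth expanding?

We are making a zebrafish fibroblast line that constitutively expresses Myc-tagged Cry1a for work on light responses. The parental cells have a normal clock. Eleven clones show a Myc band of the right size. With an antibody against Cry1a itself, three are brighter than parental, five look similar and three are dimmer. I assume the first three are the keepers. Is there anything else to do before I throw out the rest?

Keep all eleven until you have measured what the protein is doing. Cry1a inhibits Clock-Bmal, which drives cry and per genes. Continuous expression can cut endogenous Cry production and may also deplete the Per partners that stabilize it. Your dimmest clone could have abundant transgene mRNA and the strongest repression.

Run qPCR for a direct target such as per1b, harvesting clones, parental cells and any empty-vector controls together under identical lighting and culture conditions. Subtract the Ct of a nonglycolytic reference from the target Ct, subtract the corresponding control difference, and calculate 2^(−ΔΔCt). Accept clones whose decrease repeats and exceeds the scatter among control replicates.

Then separate tagged from native Cry1a on a gel. A fading native band supports activity, as do reduced Per and increased Bmal1 if you have suitable antibodies. Expand several independent responders, whatever their summed signal, and describe them as having increased Cry1a activity.

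The possibility of reduced total protein rests on sparse mammalian evidence. Comparing your band totals with per1b will show whether it applies in your fish cells.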